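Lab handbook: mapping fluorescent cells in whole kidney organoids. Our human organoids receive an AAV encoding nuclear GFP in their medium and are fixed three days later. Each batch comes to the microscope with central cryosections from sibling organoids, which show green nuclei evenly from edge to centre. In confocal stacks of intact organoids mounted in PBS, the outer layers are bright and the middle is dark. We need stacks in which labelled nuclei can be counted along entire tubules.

1. Treat the dark middle as an imaging problem. When organoids are poorly labelled even in sections, the capsid may be responsible, and AAV6 should be tried against the current serotype. Our sections show expression right through the tissue, so keep the vector and dose.
2. Permeabilise the fixed organoids and add a far-red nuclear counterstain, allowing time for it to reach the centre. This supplies the denominator for counting.
3. Clear them in an aqueous, GFP-compatible medium. Uncleared tissue scatters light, which hides deep nuclei, and some solvent methods quench GFP.
4. Mount with spacers and choose an objective suited to the medium's refractive index. This avoids crushing tubules and limits blur at depth.
5. Acquire the full stack, raising laser power with depth if needed. Image an untransduced organoid with the same settings so that autofluorescence is not counted as label.
6. Divide green nuclei by total nuclei at each depth and compare with the cryosections. Agreement indicates that the stack is recovering the deep cells.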